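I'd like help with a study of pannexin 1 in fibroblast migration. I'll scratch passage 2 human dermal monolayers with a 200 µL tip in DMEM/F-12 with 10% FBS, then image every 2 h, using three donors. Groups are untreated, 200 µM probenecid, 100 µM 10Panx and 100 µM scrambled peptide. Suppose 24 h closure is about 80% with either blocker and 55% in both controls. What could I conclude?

If your conclusion turned out wrong despite well-behaved controls, the obvious hidden step would be cell division, since 10% serum permits it and gap area cannot tell a newly born cell from one that crawled in. But division common to all groups does not explain the difference. To get from 55% to 80% closure by numbers alone, the blockers would have to supply roughly 45% more cells in the gap, or about half an extra doubling within a day. Dermal fibroblasts typically take a day or more to double, and those released from a confluent layer need most of that day to reach their first mitosis. Both blockers would have to be strong, fast mitogens, which is unlikely. Division could contribute a little late on, but probably not 25 percentage points.

Your two-hourly images can check this at no extra cost. Curves that separate within the first 8–12 hours would be very hard to attribute to division. Only if they separated late would I add EdU labelling or a mitomycin C comparison before interpreting them.

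The other thing your controls cannot fully see is off-target action. Probenecid also inhibits organic anion transporters, and 10Panx is not perfectly selective. Still, two chemically unrelated blockers giving the same result, with an inactive scrambled peptide, make their shared target the simplest explanation. General toxicity would tend to slow closure.

You could conclude that both pannexin 1 blockers accelerate scratch closure in these human dermal fibroblasts, most likely through increased migration, supporting the idea that pannexin 1 channel activity normally restrains their movement. Knockdown would strengthen the target assignment, and single-cell tracking would show whether speed or directional persistence changes.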